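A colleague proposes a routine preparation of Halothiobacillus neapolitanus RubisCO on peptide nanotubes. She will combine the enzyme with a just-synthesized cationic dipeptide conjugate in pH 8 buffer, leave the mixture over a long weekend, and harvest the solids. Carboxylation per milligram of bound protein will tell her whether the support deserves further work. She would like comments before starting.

Growing tubes around the enzyme saves a spin, but exposes it to fresh, unassembled conjugate, and some such preparations inhibit bacterial RubisCO. Their isolated nanotubes have little evident effect, so weak, inconsistent rates could make her reject a good support. Free monomer is probably to blame, although leftover trifluoroacetic acid could be, and the remedy is the same. She should give the peptide the weekend alone, pellet the tubes, discard the liquid, and resuspend in fresh buffer. Only then should she add RubisCO, allowing 16–20 hours at 4 °C.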